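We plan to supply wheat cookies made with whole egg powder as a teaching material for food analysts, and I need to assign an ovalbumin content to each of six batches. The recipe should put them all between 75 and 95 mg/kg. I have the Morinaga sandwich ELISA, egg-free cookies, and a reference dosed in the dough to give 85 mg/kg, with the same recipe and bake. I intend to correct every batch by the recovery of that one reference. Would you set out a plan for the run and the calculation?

Your single correction is right for these batches. It goes wrong when a concentrated reference is used to correct trace samples. In such cookies, this kit recovers about four fifths of the ovalbumin at roughly 60–110 mg/kg and only a little over a third at a few mg/kg, so traces come out at about half their true content. Your batches all sit within about 10 mg/kg of a reference that shares their recipe and bake, so its recovery applies to them.

1. Take the reference's true concentration as the mass of ovalbumin added divided by the mass of the finished cookies. Using the dough mass would ignore what is lost in the oven.

2. Grind several cookies from each batch to a uniform powder. Do the same for the reference and the egg-free cookies, using clean equipment for each.

3. Extract replicate portions of all of them in the same session, following the kit instructions. The egg-free cookies are your blank.

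4. Dilute the batch and reference extracts alike so that they fall within the standard curve, and assay them together with the blank.

5. Convert the absorbances to mg/kg of cookie, allowing for extraction and dilution, and confirm that the blank meets your usual acceptance criterion.

6. Calculate recovery as the mean reference reading divided by 85 mg/kg. If the reference were to read 68 mg/kg, for example, the recovery would be 0.80.

7. Divide each batch's mean reading by that recovery. A reading of 62 mg/kg would then become about 78 mg/kg.

8. Assign each batch its corrected value, stating the recovery used and an uncertainty that includes the scatter of both batch and reference. Go ahead with the one reference you already have.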